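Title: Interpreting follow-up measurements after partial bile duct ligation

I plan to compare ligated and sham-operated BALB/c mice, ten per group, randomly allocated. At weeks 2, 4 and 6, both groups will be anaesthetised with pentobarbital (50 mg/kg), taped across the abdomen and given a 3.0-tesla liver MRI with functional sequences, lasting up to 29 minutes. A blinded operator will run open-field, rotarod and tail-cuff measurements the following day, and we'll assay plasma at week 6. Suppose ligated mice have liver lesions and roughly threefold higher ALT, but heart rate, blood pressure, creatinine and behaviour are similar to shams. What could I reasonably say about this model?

Since your systemic findings are mostly similarities, I'd ask whether the procedures could hide a difference, as well as whether they could create the liver findings.

Pentobarbital depresses breathing, temperature and blood pressure, and it depends on hepatic clearance. Ligated mice might sleep longer, but slower clearance would tend to create a behavioural deficit, which you don't see. Mice also eliminate it quickly enough that little should remain the next day. Barbiturates can induce liver enzymes, but three doses a fortnight apart are unlikely to have a lasting effect, much less produce lesions and threefold higher ALT selectively in ligated animals.

The scanner adds loud noise and a static field that can stimulate the vestibular system. To conceal a real deficit, these would have to disturb both groups so much that the tests reached a floor or ceiling a day later. That is unlikely after half an hour at 3 tesla under anaesthesia, since balance and stress effects should be short-lived. Ordinary rotarod and tail-cuff values in your shams would confirm this.

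The tape can restrict breathing or press on the liver and healed incision. It would need to cause substantial compression or hypoxia to injure tissue, however, and light taping to limit motion shouldn't. Shams have the same incision and taping, so it is a poor explanation for the ALT difference.

You could reasonably say that partial ligation produces liver lesions and hepatocellular injury, with ALT elevated at week 6, without detectable changes in heart rate, blood pressure, creatinine, open-field activity or motor coordination at the times tested. That supports a well-tolerated model of liver injury suitable for serial imaging, consistent with compensation by the unobstructed lobes. Keep the wording to those endpoints, since similar creatinine, for example, doesn't exclude mild renal injury.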